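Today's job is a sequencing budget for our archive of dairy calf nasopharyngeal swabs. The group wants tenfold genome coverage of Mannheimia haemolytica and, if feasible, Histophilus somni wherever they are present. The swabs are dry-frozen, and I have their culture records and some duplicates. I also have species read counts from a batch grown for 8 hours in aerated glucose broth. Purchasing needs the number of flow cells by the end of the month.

The bases needed per sample equal desired coverage times genome size, divided by the target's fraction of sequenced bases. That fraction drives the cost, and it changes with harvest time.

Eight hours suits M. haemolytica. Even waiting for total 16S to flatten, around 10, would shortchange H. somni, which can grow from such swabs without extra CO₂ or supplements but peaks nearer 14. Scaling up my existing counts could inflate the budget severalfold or make me drop a workable target.

Since that peak is only loosely established, I will locate it first. I will stir duplicates of known status individually in 14 mL of brain heart infusion with 1% glucose, at 35°C under breathable seals. I will take 1 mL initially and every two hours from 8 to 16 or beyond, then plot species-specific qPCR with positives and negatives apart.

Next I will sequence positive pellets from the hour when both targets are jointly highest. The scarcer target's fraction goes into my formula, with a margin for variation between calves.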